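Separating mouse pups from their mothers and weaning them early is meant to model early stress. Yet weight and stress hormone stay near normal on moistened chow, while pups given only recovery gel are light and stressed, possibly from malnutrition.

I also read that red light raises a fluorescent nitric oxide signal in retinal cells given pyruvate, but does nothing detectable in bare buffer, possibly because respiration lacks fuel. Both readouts depend on what the subjects are fed.

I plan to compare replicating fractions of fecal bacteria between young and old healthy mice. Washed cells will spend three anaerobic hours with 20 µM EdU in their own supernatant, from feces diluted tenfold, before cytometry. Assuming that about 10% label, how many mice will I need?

My estimate trusts a reduced diet to sustain normal performance, when underfeeding can dictate the result. The supernatant is my gel or bare buffer. Here it would erase a signal, as with the retinal cells, leaving both ages near zero however many mice I used.

Diluted supernatant alone gives essentially no labeling in three hours, probably because it cannot support replication. I will drop the 10% guess and mix supernatant 1:1 with reduced BHI broth, which labels comparably to pure broth. A pilot in both ages, with no-EdU background subtracted, will supply the variance for choosing group sizes. The comparison will then concern replication potential, rather than replication in the gut.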